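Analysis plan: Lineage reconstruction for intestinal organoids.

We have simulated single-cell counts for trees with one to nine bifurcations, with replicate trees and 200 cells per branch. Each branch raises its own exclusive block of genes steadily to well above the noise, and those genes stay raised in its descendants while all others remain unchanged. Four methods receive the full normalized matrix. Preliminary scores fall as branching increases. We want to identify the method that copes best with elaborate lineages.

Dismissing the decline as a simulation artefact would throw away the trees that best answer our question. That worry applies when a generator, such as Splatter in paths mode, lets later branches wander back towards earlier ones. Non-adjacent segments then meet more often in larger trees and handicap methods unequally. Here, every branch advances along its own genes and inherited changes never reverse. Segments that are distant on the tree must therefore differ in expression. We will keep all nine levels and carry out the ordinary comparison.

1. We will run each method on every replicate, with the same tuning rules throughout. Cells per branch will stay at 200, so that larger trees are not sampled more thinly.

2. Where a method reduces dimensionality internally, we will let the number of dimensions grow with branching and try neighbouring settings. Forcing a large tree into two or three dimensions could impose an avoidable handicap.

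3. Inferred branches will be compared with true branches using normalized mutual information. This score drops both when a lineage is fragmented and when distinct lineages are pooled.

4. Pseudotime will be evaluated on the longest true path from root to tip, as cells on parallel branches cannot be meaningfully ordered against each other. We will count the pairs placed in the correct order, C, and in reverse order, D, and report gamma = (C − D)/(C + D).

5. Both scores will be plotted against the number of bifurcations, showing the spread among replicates. We will report them separately, because the best method for ordering need not be the best for assigning branches.

6. We will read falling scores as real difficulty in reconstructing larger trees, and select the method that stays most accurate at the complexity expected in our organoids.

The conclusion will apply to clearly diverging lineages, which is the geometry these data represent.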